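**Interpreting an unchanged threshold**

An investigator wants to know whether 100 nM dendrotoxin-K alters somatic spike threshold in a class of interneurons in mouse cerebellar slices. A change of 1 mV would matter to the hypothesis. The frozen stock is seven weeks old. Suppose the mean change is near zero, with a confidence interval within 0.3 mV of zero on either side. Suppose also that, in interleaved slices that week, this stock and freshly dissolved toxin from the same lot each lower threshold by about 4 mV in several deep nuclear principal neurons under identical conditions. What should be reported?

Dendrotoxin moves spike threshold only slightly even in neurons that respond to it. In mouse deep cerebellar nuclei, the average negative shift is about 1.5 mV in putative GABAergic cells and about 4 mV in putative principal cells, so a partial response can resemble no response. This matters because frozen aliquots used on these slices appear to weaken over weeks, even when correctly prepared. Recordings are therefore normally planned for the first four weeks or so after dissolution, and a null from older or undated stock is inconclusive without further support.

Here that support is present. During the week of the experiment, the stored stock produces the same clear response as fresh toxin in principal neurons. Four weeks is a scheduling guide and not a measured point of failure, and this stock performs like new at the concentration used. The analysis can proceed in the ordinary way.

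1. Use recordings that meet the usual conditions, with fast synaptic transmission blocked, about ten minutes of toxin exposure, and interspike voltage restored by steady current so that differences in that voltage do not distort spike shape.

2. For each interneuron, average at least 50 spikes before toxin and at least 50 during it. Measure threshold by the same criterion in both, and subtract the baseline value from the value in toxin.

3. Compare the confidence interval for the mean difference with the smallest effect of interest. An interval lying within 0.3 mV of zero comfortably excludes the 1 mV change that this investigator cares about.

4. Present the stock's age and the principal neuron responses beside the result, so that readers can see that the toxin was active.

There is no need to repeat the interneuron recordings with a new vial. Report that 100 nM dendrotoxin-K has no meaningful effect on somatic spike threshold in these cells under the conditions tested.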